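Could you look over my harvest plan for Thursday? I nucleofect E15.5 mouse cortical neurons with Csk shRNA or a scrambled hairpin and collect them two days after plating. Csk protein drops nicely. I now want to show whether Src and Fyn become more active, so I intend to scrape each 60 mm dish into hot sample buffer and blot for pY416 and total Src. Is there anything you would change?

Biotinylate the living neurons, lyse them without SDS, and compare pY416 in a streptavidin pull-down with pY416 in its input. Adaptors such as Pag1 bring Csk to the plasma membrane, while some Fyn sits near the nucleus with little Csk around. That unaffected pool probably dilutes the response, so your planned blot could look flat despite real activation. Dividing by total Src would leave the pools mixed.

Take each knockdown dish through these steps alongside its control.

1. Rock the cells in PBS with 0.5 mg/mL sulfo-NHS-biotin for 30 minutes at 4°C, then wash twice with 50 mM glycine in PBS.
2. Scrape into 20 mM Tris pH 7.5, 150 mM NaCl and 1% Triton X-100 with EDTA-free protease and phosphatase inhibitors. This choice is critical. Src and Fyn carry no biotin, and hot sample buffer would separate them from the proteins that do.
3. Keep on ice for an hour, sonicate, and spin at 5,000 × g for five minutes at 4°C. Save some supernatant as input.
4. Mix the rest with streptavidin-Sepharose for an hour at 4°C. Wash well with 50 mM Tris, 150 mM NaCl and 2 M urea.
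5. Boil beads and inputs for five minutes in SDS sample buffer with 100 mM DTT. Blot fixed, unsaturated proportions on one membrane.
6. Calculate R = pull-down pY416 / input pY416. Divide each knockdown R by its control R and run a one-sample t test against one, with replicate numbers chosen from a pilot.

Show both signals, because widespread activation can raise them together. Include a no-biotin dish, a cytosolic marker and a streptavidin blot, and probe for total Src and Fyn to assess recruitment. Avoid L1-CAM or N-cadherin as references, since their surface levels can rise.

The antibody cannot separate Src from Fyn. The approach also rests on one shRNA, so confirm with a second.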